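Nickel columns are meant to catch proteins by a short histidine tag. Some soluble proteins fused to positively charged peptides run straight through, possibly because the tag is hidden. Treating the extract overnight with a mild detergent before loading improves capture.

Similarly, routine fixation of brain tissue can stop antibodies finding the enzyme nitric oxide synthase, probably by obscuring their sites. Lighter fixation reveals neurons that would otherwise be called negative. In both cases, something present escapes recognition.

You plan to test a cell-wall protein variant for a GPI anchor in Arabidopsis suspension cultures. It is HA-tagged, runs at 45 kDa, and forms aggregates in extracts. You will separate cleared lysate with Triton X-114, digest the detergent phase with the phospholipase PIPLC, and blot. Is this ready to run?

Your first step captures molecules by one attachment, and crowding can put an attachment out of reach. The lipid corresponds to the tag, and the detergent to the column, so anchored protein might be discarded as unanchored.

We suggest a revision. In mammalian cells, aggregated GPI proteins can stay substantially aqueous, probably through lipid burial. Check your plant extract by comparing native lysate with lysate held in 3 M guanidine hydrochloride for 45 minutes before the first separation.

The guanidine must go before digestion, because PIPLC fails even at about 0.5 M. Dilute to that level, separate, remove the aqueous layer, and add 550 µL of 0.1% Triton X-114 per 50 µL detergent phase before digesting.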